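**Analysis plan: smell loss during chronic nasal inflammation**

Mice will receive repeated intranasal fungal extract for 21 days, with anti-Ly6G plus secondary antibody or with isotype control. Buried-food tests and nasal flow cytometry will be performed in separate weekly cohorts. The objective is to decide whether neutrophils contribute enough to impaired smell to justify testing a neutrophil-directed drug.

Base the drug decision on separate depletion estimates for Siglec-F+ and Siglec-F− neutrophils in every weekly cohort. Each will be reported with its confidence interval as 100 × (1 − treated/control), using concurrent mean absolute counts. Sustained dosing can deplete Siglec-F− cells less consistently, which an aggregate would disguise. Unimproved smell will not rule out any subset that remained, while improvement will implicate the lost subset without establishing exclusive responsibility. Because this disparity has limited support and differs among laboratories, we will verify its direction and size before interpreting behaviour.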